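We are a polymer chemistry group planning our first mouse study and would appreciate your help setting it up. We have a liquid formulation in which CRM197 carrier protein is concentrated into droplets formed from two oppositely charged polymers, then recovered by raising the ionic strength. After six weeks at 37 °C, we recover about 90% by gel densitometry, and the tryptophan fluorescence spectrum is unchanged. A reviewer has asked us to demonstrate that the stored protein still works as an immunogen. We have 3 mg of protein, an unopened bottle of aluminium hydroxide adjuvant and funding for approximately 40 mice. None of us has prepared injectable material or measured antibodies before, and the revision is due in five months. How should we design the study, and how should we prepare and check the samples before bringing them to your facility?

I would use five groups of eight female BALB/c mice, aged six to eight weeks: fresh CRM197, freshly formulated and released protein, formulation stored six weeks at 37 °C, protein stored likewise in buffer, and polymers alone. Give all groups alum in the same final buffer. Start ethics approval and sample ageing now, as these set your timeline.

Inject 5 µg protein with 100 µg aluminium in 100 µL subcutaneously on days 0, 14 and 28, since CRM197 is only modestly immunogenic in mice. Bleed before each dose and on day 42. This needs under 1 mg, including excess. Stagger ageing so each dose has had six weeks.

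Work aseptically, filter the released protein at 0.22 µm, then measure its concentration. Bring it to about 150 mM salt near pH 7, avoiding phosphate, and check that droplets do not reform. If they do, remove the polymers chromatographically. Aim below 1 EU endotoxin per dose, using a spiked control because polymers can interfere. Mix with alum for an hour, spin a sample and confirm by gel that at least 80% has bound. Never freeze or filter the alum, and rehearse everything once.

Bring coded tubes chilled, and arrange for facility staff to inject and bleed. Measure IgG by ELISA on plates coated with fresh CRM197 at 1 to 2 µg/mL, diluting sera threefold from 1:100. Report the ratio of stored to fresh geometric mean titers with its confidence interval. Do this against both fresh groups, since leftover polymer might lower IgG by covering epitopes or competing for alum. That is untested for your system, but the freshly released group will separate it from storage damage.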